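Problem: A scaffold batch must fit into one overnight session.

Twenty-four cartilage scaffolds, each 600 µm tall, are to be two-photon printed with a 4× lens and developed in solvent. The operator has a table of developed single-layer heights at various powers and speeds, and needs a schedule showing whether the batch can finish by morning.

A lone layer can stand about five times taller than the largest spacing at which a stack survives development. A schedule based on that table therefore risks producing shrunken, warped or missing scaffolds, which extra power or slower scanning is unlikely to save.

Remedy: Develop scaffold-height blocks at a range of spacings, reaching below a tenth of the single-layer height, because the factor varies between setups. Inspect them from the side and keep the widest spacing that consistently preserves shape and height. Recount the layers, increase scan speed as far as the blocks tolerate, and only then calculate the schedule.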